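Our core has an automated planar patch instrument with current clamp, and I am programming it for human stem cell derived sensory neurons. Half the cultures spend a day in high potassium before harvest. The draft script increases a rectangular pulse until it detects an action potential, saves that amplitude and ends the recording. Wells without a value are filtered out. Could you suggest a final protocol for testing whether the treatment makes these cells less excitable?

Add a slowly rising stimulus to every well. A rectangular pulse can reach threshold before many sodium channels inactivate, so your script may assign a normal value to a neuron with little sodium current to spare. A ramp allows time for inactivation, which is probably why it exposes the deficit.

From −60 mV, run 1 s ramps with increasing peaks, then find the smallest effective 1 s step. Pilot the range in untreated wells, choosing a ceiling below which most fire to ramps, and use identical increments in both groups.

Next, change the stopping rule. Have the script count spikes at one, two, three and four times each well's step threshold, since the groups may separate only near the top.

Finally, change the filter. A well that spikes to steps but never to ramps is a result, and belongs in the export as censored at the ceiling. Make ramp threshold and the proportion responding your main readouts.

The approach comes from primary neurons, so check its sensitivity on your platform using a partial sodium channel block.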